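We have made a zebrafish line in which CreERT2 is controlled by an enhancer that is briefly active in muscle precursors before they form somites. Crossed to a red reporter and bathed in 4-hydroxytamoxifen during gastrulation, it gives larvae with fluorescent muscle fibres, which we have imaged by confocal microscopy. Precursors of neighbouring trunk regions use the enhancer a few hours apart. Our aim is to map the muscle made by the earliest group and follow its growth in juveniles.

The natural first analysis is to treat early, wash the embryos, and assign the reddest region to the earliest precursors. We will not use it, because washing does not immediately end Cre activity, and recombination also depends on how much CreERT2 each cell contains. If the enhancer strengthens with age, later precursors can be labelled better by leftover drug than early ones were by the full dose. Treating even earlier may only make the label sparse.

Our primary evidence will be the order in which regions lose label as treatment is postponed.

1. We will fix embryos at each relevant stage after equal drug exposure, stain them in one batch for the oestrogen receptor domain, and measure nuclear intensity with unchanged microscope settings. Increasing intensity will warn of bias towards later precursors.

2. We will time the onset of activity by nuclear Cre and PCR for the recombined reporter. To test persistence, we will treat and wash before the enhancer becomes active. Label above untreated controls will show that activity lasted at least across that gap.

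3. We will collect eggs over a short interval, hold temperature constant, and stage by morphology at treatment.

4. We will start identical treatments at successively later stages. After all regions have formed muscle, we will divide labelled muscle area by total muscle area in each and compare regions within each larva. The region that goes dark first, while others remain labelled, will be assigned to the earliest precursors.

5. For the juvenile experiment, we will seek a driver absent from the later precursors and verify that their fully formed muscle is unlabelled. We will record any other tissues it marks.

Patchy labelling will not be interpreted as a minor contribution, because weak recombination looks the same. The link between Cre abundance and efficiency rests on correlation in mouse mesoderm, and a steady or declining enhancer may show no such bias. The first two steps will tell us how much it matters in this line.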